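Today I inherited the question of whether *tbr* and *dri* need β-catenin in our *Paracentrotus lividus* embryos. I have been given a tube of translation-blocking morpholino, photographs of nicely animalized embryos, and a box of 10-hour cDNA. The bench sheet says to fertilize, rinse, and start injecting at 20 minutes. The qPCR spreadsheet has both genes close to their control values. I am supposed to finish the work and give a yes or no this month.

I must get the morpholino into eggs before they meet sperm. The sheet allows 20 minutes of β-catenin translation, which should be enough to activate both genes almost normally, and the morpholino cannot undo that. The photographs don't help, since either schedule animalizes embryos. I'll split a spawning into egg-injected, 20-minute-injected and control groups, then repeat the 10-hour qPCR. If only egg injection removes the transcripts, my answer is yes, with brief synthesis sufficient. The exact window rests on little replication, so the delayed siblings will be my check on it.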